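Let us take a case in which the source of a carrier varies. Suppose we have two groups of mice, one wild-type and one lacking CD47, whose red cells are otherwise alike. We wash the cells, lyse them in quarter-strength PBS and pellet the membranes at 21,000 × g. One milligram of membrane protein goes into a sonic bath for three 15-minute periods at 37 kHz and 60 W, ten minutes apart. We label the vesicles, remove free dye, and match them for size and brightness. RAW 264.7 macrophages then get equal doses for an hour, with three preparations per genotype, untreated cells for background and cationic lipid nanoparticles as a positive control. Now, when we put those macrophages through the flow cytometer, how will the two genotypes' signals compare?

We start with what CD47 does: it engages SIRPα on the macrophage and restrains engulfment. Only our wild-type vesicles can send that signal, so we should ask whether it survives 45 minutes of sonication. To erase the difference, we would have to remove or unfold most of the CD47. But a bath spreads its 60 W through a tank of water, and the pauses limit warming. That is enough to break membranes into pieces that reseal, while CD47, anchored by five membrane-spanning helices, travels with those pieces. Some vesicles may close inside out, which would narrow the gap, but plenty should still display the protein.

Because we matched size, brightness and dose, we can read fluorescence as the amount of vesicle the cells have acquired. Both groups should lie above untreated cells and probably below the cationic particles, since CD47 slows uptake without abolishing it. We therefore expect the macrophages given CD47-deficient vesicles to be brighter than those given wild-type vesicles.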